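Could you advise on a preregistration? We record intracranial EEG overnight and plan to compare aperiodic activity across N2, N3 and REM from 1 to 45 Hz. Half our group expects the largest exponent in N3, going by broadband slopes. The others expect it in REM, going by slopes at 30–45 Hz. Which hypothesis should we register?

Register neither ordering. Straight-line slopes mix the spectrum's rate of decay with the position of its bend, or knee. Separate them by fitting log10 P(f) = b − log10(k + f^χ) to each stage, and expect the exponent χ to differ very little among your three stages.

Name knee frequency, k^(1/χ), as the primary endpoint, predict that it is lowest in N3, and size the study for that contrast. Add an equivalence test on χ with a stated margin, since support for its stability is still preliminary.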